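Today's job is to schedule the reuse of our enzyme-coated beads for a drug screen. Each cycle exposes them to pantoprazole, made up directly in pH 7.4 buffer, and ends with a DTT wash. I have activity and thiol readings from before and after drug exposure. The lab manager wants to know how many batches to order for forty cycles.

Ordinarily I would assume that DTT regenerates the beads, but that expectation comes from the disulfide made by acid-activated drug. Unacidified drug can leave reduction-resistant cysteine adducts, probably linked through benzimidazole carbon 2, so the wash might only stop further loss. Evidence across enzymes is thin, so I will test ours. I will measure activity and thiols on thoroughly rinsed beads before and after 15 minutes in 5 mM DTT. Unless both climb back to untreated levels, I will budget fresh beads for every cycle.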